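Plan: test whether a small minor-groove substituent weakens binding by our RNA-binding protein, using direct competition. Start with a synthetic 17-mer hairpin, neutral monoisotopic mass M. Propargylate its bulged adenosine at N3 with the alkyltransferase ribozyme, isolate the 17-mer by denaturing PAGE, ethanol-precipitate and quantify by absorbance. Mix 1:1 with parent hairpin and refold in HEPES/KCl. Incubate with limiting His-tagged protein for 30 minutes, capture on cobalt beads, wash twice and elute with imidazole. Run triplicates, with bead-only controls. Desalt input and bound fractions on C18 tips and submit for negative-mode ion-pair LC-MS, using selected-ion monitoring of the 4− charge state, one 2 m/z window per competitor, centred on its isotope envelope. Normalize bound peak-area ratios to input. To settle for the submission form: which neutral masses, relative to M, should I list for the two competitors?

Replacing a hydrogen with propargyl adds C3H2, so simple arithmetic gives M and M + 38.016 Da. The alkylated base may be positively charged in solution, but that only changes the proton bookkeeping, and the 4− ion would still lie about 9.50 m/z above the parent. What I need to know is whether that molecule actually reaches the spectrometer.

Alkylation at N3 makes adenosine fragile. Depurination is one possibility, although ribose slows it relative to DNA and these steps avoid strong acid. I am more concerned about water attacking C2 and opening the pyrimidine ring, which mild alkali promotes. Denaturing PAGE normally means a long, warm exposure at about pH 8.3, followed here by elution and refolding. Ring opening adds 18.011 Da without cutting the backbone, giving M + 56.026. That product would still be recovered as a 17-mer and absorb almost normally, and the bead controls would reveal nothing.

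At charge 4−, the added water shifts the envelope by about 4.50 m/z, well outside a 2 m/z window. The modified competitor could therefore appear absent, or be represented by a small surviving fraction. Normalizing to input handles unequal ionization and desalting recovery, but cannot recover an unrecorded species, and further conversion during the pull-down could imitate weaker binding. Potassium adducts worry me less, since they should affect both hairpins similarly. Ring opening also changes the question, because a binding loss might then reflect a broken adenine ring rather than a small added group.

Before choosing a mass, I need to ask whether the hydrated form is itself only an intermediate. Opening the ring leaves C2 as a formyl group, which could hydrolyse off, giving 56.026 − 27.995 = 28.031 Da above the parent. Mechanism only makes that a possibility. The rest comes from a small amount of experimental evidence on this adduct: after denaturing PAGE, essentially all N3-propargyladenosine has become the deformylated aminoimidazole, although the step responsible is uncertain.

None of the planned controls would identify that change. The ion would sit 2.5 m/z below the intact adduct and 7.0 below the hydrate, outside both windows. Input and bound samples would share that blind spot, the triplicates would agree on a missing signal, and the bead-only samples test only sticking to the resin. Even checking the crude reaction would mislead, because it still reads +38.

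I would list M and M + 28.03 Da, and confirm the assignment with one full scan of the purified, refolded hairpin, looking at +28, +38 and +56, before committing the binding samples.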